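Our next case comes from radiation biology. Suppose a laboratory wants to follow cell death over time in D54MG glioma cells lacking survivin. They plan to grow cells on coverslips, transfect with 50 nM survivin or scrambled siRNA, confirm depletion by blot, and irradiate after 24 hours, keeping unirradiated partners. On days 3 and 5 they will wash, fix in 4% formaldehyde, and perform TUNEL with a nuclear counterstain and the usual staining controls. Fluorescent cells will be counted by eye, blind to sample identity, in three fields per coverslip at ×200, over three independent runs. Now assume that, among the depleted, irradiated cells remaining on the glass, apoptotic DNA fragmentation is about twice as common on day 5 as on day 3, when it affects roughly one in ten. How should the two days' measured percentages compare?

TUNEL labels DNA ends in fixed cells, so the percentage of positive cells should track the prevalence of apoptotic fragmentation on the coverslip at each time point.

Apoptotic cells do detach and can be lost during washing, which could badly distort an estimate of total death in the culture. Here, however, the twofold difference is specified among cells remaining on the glass, which is the population being scored. Detachment therefore does not alter this comparison.

Radiation also creates DNA breaks that could in principle be labelled. To obscure the difference, these would have to make a substantial fraction of non-apoptotic nuclei visibly positive. At ordinary experimental doses, most are repaired within a day, and the remainder are far too sparse to resemble apoptotic fragmentation on day 3 or 5.

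Survivin loss and irradiation can produce large, multinucleated cells, making it possible to confuse nuclei with cells. Erasing a doubling would require roughly a twofold change in counting bias between the days. That is unlikely when counting by eye, provided clustered nuclei or fragments belonging to one cell are scored once.

The measured percentage should be about twice as high on day 5, at roughly 20% compared with 10% on day 3, with some sampling scatter. These figures describe apoptosis among attached cells on each day, and should not be reported as cumulative cell death.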